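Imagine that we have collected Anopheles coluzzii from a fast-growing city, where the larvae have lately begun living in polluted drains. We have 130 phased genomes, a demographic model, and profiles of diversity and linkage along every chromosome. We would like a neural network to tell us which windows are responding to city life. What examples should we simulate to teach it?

Train on nine classes, adding partial hard sweeps, partial soft sweeps and their respective linked classes to the customary five. Simulate around 2,000 of each, stopping partial sweeps anywhere from 0.20 to 0.99 in frequency. Why bother? If your network has seen only finished sweeps, an unfinished hard sweep usually gets called linked, and hardly ever soft. You miss it even at dead center. The extra classes bring most of those back, and the original classes barely suffer. Labs disagree on how general this is, so compare both networks on simulations you withheld.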